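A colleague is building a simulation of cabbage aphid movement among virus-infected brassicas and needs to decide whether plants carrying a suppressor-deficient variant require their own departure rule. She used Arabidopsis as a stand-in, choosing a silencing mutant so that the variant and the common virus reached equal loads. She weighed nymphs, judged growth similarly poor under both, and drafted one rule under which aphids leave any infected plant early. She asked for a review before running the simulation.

All the weights come from a silencing mutant. That background can alter why aphids grow poorly, and the departure rule depends on the reason. Deterred aphids may leave, whereas aphids on a toxic plant may keep feeding. Similar weights justify neither merging the viruses nor extrapolating to normal plants.

She should repeat the work with mock, common and variant inoculations in mutant and wild-type plants, checking loads. Each treatment needs 24 or more day-old nymphs, weighed before and after five days, with growth expressed as (ln end weight − ln start weight)/days. All should then go onto healthy wild type for a further interval. Their recovery is judged by growth rate against relocated mocks from the same genotype.

Roughly 15 other adults per treatment should undergo 12 hours of electrical penetration recording. Because avoidance can develop late, she should compare phloem ingestion with matching mocks in each half as well as overall.

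Poor growth counts as deterrence when intake drops and aphids later rebound. It suggests toxicity when intake is normal or high and they do not rebound. Remaining patterns are uncertain, and rebound alone proves little. She should also measure the candidate deterrent 4-methoxy-indol-3-yl-methylglucosinolate and test whether resistance disappears in plants deficient in its synthesis.

Above all, the model's baseline must be the common virus in wild type. If the variant reproduces that mechanism at restored load, the suppressor is not required to trigger it, but may still matter through accumulation. A different mechanism produced by the common virus only in the mutant is latent and does not belong in that baseline. Plants expressing viral proteins separately and pairwise, including any overlapping protein the deletion truncates, would check the attribution and reveal cancellation.

Evidence for this switch covers one ecotype and one aphid clone, without transmission measurements. She must confirm the mechanism in her crop and measure departures directly.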